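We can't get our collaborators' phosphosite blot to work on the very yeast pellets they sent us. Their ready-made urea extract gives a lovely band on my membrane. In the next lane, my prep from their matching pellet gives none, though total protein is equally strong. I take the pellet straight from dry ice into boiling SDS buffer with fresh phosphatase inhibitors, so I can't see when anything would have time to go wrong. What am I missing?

The boiling SDS extraction itself is probably the problem. It suits most sites, but in yeast it can abolish some phospho signals despite fresh inhibitors, with total protein untouched. Their extract working on your membrane clears the antibody and transfer.

I would consider these causes, in order:

1. The signal does not survive hot SDS extraction, so try unheated glass-bead lysis. The mechanism is uncertain. Heat or the buffer may affect the epitope, or phosphatases may act while the inside of the pellet warms. Most serine, threonine and tyrosine phosphates survive brief heating, but histidine and aspartate phosphates are labile to both heat and acid, so skip the TCA fallback for those.
2. The pellet and extract are not truly equivalent. They may have quenched the cells for the extract immediately but washed yours before freezing, or the pellets may have warmed in transit. Ask for cells quenched with TCA directly in the culture.

Add about 300 µl of their urea buffer (or buffered 8 M urea with inhibitors) to a frozen pellet. Beat with 0.5 mm glass beads for three one-minute rounds, cooling between, then add SDS loading buffer and load about 50 µg unheated. Avoid boiling urea samples, which carbamylates proteins.

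Run that beside your usual prep and their extract, probing for phospho and total protein. Also include some of their extract diluted well into your SDS buffer, half boiled and half unheated. If the boiled half keeps its band and bead lysis rescues yours, the loss happens during lysis. If only the boiled half fades, omit heating, although residual urea could contribute. If both fade at matched loading, remake your buffer.

Ask specifically whether their "urea extract" starts with a TCA step, as many do. If so, or if urea alone fails, use TCA to inactivate enzymes while the cells are cold. For a pellet of 5 to 10 OD units, add 200 µl of ice-cold 20% TCA while it is still frozen, and bead beat as it thaws, in four 30-second bursts with cooling between. Recover the liquid, spin for ten minutes, wash with cold acetone and dry briefly, since overdried pellets barely dissolve. Resuspend in 100 µl of their urea buffer, neutralise with Tris base if needed, and warm at 37°C for 15 minutes.

Should TCA fail too, have them extract a retained pellet while you follow their exact protocol on one of yours.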